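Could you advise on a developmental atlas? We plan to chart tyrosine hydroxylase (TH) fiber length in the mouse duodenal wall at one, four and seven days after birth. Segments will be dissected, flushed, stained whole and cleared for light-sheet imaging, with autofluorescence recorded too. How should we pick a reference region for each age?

Consider how much liquid and handling the specimen's surface meets before imaging. Anything loosely held can move, so the final picture may misreport the original arrangement. On bacterial test plates, for instance, poured agar probably sweeps some antimicrobial peptides away from where they were made.

In gut, what comes loose is the outer muscle with its myenteric plexus. The stripped wall looks whole, even nearly so in micrographs, and your atlas would record missing fibers as fibers not yet grown.

Render each entire segment as a 3D surface from both channels, and look all round for exposed submucosa. Choose anatomically matched regions where the myenteric and submucosal plexuses are both complete. Keep TH on while trimming, because bright mesenteric axon bundles can hug the wall and add signal. Follow those in from outside and cut them away.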